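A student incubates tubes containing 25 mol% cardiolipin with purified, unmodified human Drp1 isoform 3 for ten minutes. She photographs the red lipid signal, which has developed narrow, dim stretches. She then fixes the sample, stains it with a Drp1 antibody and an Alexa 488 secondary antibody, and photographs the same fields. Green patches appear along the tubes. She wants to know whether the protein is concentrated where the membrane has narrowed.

Question 1. When can Alexa 488 give a misleading picture of Drp1 function?

It can do so when it is coupled to the protein's cysteines before the reaction. The conjugate may lose lipid-stimulated GTPase activity or binding, while unlabeled Drp1 in the same sample keeps remodeling membranes. Such a probe has to be assayed separately.

Question 2. Does that concern apply to her images?

It does not. Unmodified protein shaped these tubes, and the dye arrived on an antibody after fixation. It could not have altered the earlier assembly, so ordinary colocalization analysis is appropriate.

Question 3. How should she reach her answer?

She should align the images, subtract background, and trace both intensities along each tube. She should then compare the green signal at dim lipid stretches with that on neighboring stretches. Consistent enrichment places Drp1 at the constrictions. The usual sample without Drp1 will reveal nonspecific staining. Because Drp1 reconstitutions give mixed results across laboratories, she should confirm the pattern in independent preparations.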